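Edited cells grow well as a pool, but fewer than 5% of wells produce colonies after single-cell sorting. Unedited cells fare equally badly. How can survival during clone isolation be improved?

Since unedited cells also fail, the likely causes are sorting stress and poor growth in isolation.

Sort healthy, log-phase cells through a 100 or 130 µm nozzle at low pressure, using a viability dye. Collect into 100 to 200 µL containing 50% filtered conditioned medium and, for serum-grown lines, 20% serum. Fill the outer wells with PBS and leave the plates undisturbed for a week. For pluripotent cells, use a suitable matrix with CloneR or CEPT.

Run a limiting dilution plate alongside at 0.5 cells per well, where perfect survival gives colonies in about 40% of wells. If that does much better, check the sorter's plate alignment or simply clone by dilution. If both fail, use feeders, or seed sparsely in a dish, pick colonies and confirm clonality.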